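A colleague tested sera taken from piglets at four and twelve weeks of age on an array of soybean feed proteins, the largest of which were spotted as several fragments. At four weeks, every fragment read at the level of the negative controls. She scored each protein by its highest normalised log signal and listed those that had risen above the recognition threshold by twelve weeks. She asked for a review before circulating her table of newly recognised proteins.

Keep the highest signal as the score and circulate the table. It suits her question, because binding to any one region is enough to show that a protein is recognised.

The maximum can mislead in an age comparison when one fragment is already high at the first sampling, through a biological plateau or assay saturation, and stays on top while the others change beneath it. The score then looks flat, and the winning fragment never switches to give a warning. In such data, one checks whether the fragments move together and, where a flat leader masks change, averages all their log signals, including the leader's.

Here, every fragment was at the negative control level at four weeks. There was no early high signal for a new response to hide behind, so any fragment that crosses the threshold takes the protein's score with it. Averaging could even lose real positives, since a rise confined to one of four fragments would shrink to a quarter of its size. Her analysis can stand as it is.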